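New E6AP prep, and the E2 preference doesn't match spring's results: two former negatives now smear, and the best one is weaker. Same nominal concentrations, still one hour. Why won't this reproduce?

My best bet is that the new prep has more active E6AP per microgram, and one hour is now too late to rank the E2s. Poor partners have time to build a smear, while the best can look weaker because its products stick in the well or transfer badly. Active fraction and oligomeric state can vary between preps at the same nominal concentration.

Run those three E2s for 0, 2, 5, 15 and 60 minutes, with your usual E6AP concentration and a fivefold dilution. Include spring's prep if any remains. Keep the stacking gel, and compare loss of unmodified E6AP or substrate by Coomassie. If the old order returns early or on dilution, match future preps by activity with UBE2L3.

If it doesn't, suspect the E2 stocks, since the best may have deteriorated or tubes may have been mixed up. Check fresh aliquots for ubiquitin charging on a nonreducing gel, and replace any that charge poorly.

Also include a lane without E2, and each E2 without E6AP. A smear without E2 suggests enzyme carryover, particularly from insect or mammalian cells, and calls for further purification by ion exchange. A smear without E6AP means that E2 is making conjugates by itself.

Before calling the two new positives partners, confirm that they charge and that changing their catalytic cysteine to alanine abolishes the smear. Omitting an E2 removes the protein as well as its chemistry, so a clean lane without it doesn't prove transfer. Whether E6AP can smear with a dead E2 is uncertain, but if it does, shorten or dilute the reaction.

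If the difference survives all this, compare construct, tag cleavage and size exclusion profiles, and trust neither ranking until a third prep agrees.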